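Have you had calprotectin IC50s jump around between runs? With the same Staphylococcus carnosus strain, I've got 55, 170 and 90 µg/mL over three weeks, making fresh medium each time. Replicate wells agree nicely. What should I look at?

A threefold spread is not unusual for this assay, and I'd look first at the fresh medium. Calprotectin works by binding metals, so the IC50 follows the zinc and manganese supply. Your whole range corresponds to only about 2 to 7 µM heterodimer, so a micromolar or two of extra metal from broth, water or glassware matters. Make one large batch from a single powder lot, filter it into plastic, and fix the broth-to-buffer ratio, pH and calcium (around 2 mM), since calcium increases the protein's metal affinity.

Next is the inoculum, because culture age and density change both stored metal and carryover. Use the same preculture medium and timing, wash the cells in assay medium, and start at a measured OD, say 0.005. After that comes the protein. Use single-use aliquots of one prep kept at -80 °C, spin after thawing, and measure the concentration in the supernatant. If your buffer contains a reducing agent, add it fresh.

Before running anything, refit the three experiments at the same growth stage, such as when the untreated control is just leaving exponential phase. Inhibited cultures often catch up, so later reads give higher IC50s. These curves are also steep, and twofold dilutions may leave only one point on the slope, in which case use steps of about 1.4-fold.

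Then test three independent medium preparations on one plate with one culture and one protein aliquot. If the IC50s diverge, it's the medium. If they agree, compare separate precultures and aliquots in a single medium. A TPEN titration on each plate is a useful cheap reference: if it shifts with calprotectin, suspect the medium or cells, and if only calprotectin shifts, suspect the protein.

If some drift remains, run your comparisons on the same plate, express them relative to a reference condition, and report the geometric mean across independent days.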